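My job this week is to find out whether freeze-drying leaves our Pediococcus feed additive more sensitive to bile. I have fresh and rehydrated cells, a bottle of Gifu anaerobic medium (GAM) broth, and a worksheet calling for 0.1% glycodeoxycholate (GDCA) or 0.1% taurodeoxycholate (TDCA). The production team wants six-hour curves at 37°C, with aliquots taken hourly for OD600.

The GDCA line needs changing before I weigh anything. At 0.1%, it can slowly solidify GAM, and I might mistake badly drawn samples for drying damage. Neither blanks nor plate counts rescue an unrepresentative aliquot.

I will use 0.05% GDCA for both cell preparations so that I can sample through hour six. It is tempting to halve TDCA too, since both are deoxycholates, but TDCA works at 0.1%, just as glycocholate and taurocholate do.

There is little evidence on this gelling, and I cannot assume that 0.05% suits Pediococcus. I will rehearse the entire incubation with and without cells, checking each hour that the tubes flow when tilted and pipette freely. Any thickening voids that condition's readings and means another try at a lower concentration.

Then I will subtract blanks and calculate 100 × treated OD600 / untreated OD600 at each hour, giving fresh and dried cells their own bile-free controls. A lower percentage for dried cells would suggest greater sensitivity, though I would count colonies before saying that more had died.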